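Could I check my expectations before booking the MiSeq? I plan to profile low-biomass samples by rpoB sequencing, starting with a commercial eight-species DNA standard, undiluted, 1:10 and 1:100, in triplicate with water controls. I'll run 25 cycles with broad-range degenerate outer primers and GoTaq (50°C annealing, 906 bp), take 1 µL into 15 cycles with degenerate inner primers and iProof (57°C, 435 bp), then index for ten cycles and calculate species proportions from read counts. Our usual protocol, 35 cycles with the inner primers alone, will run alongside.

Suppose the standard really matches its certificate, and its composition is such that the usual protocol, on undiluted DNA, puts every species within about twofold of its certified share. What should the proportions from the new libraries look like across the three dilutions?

Starting in the tube, the first way to lose a species is to pipette too few of its genomes. Assuming a typical stock of around 10 ng/µL and a fairly even mixture, 1 µL of your 1:100 dilution still holds roughly 20,000 genomes, with a thousand or more per species. Sampling noise would matter at tens of copies, so you have ample room, and reagent DNA should be a minor competitor.

Next, each rpoB copy must be captured by the outer primers. This is the main new opportunity for bias, since your usual protocol only vouches for the inner sites. A species amplifying 3% less per cycle would fall about twofold behind over 25 cycles. However, degenerate primers at a permissive 50°C should tolerate most mismatches, and once a template has been copied, its descendants carry the primer sequence, so much of the penalty is paid only early on. Modest shifts are plausible, but losing a species would take a bad mismatch that nothing here suggests.

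The 1 µL transfer then carries a vast number of amplicons, so it creates no bottleneck. Those amplicons contain the same inner sites that already work acceptably, and leftover outer primers are heavily diluted. The concentrated samples may plateau, and late cycles, including indexing, can join partial products into chimeras. These should take a minority of reads from a mixture of divergent rpoB sequences and can mostly be filtered out. Occasional Taq errors won't turn one species into another, and the nearly equal insert lengths give cleanup and clustering little to select on.

I would expect all eight species at all three dilutions, in similar proportions that resemble your usual undiluted libraries. Most should sit within roughly twofold of the certificate, using its genome-copy shares, with a borderline species perhaps slightly outside. There should be no substantial drift with dilution, so go ahead and book the run.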